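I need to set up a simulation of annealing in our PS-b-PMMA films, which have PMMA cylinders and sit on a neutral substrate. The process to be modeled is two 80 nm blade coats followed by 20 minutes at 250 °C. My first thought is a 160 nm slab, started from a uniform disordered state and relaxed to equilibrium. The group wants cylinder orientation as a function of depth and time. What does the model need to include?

It needs some representation of how the film was coated. My uniform slab would be the same input for one thick coat as for two thin ones, yet the real films differ. One 160 nm coat gives random cylinders, two 80 nm coats give vertical cylinders throughout, and our anneal does not erase the distinction. I therefore need to follow the dynamics, since an equilibrium calculation discards the history.

A weak interface might let each coat order separately for a short time, or the different solvent exposure and drying might select the orientation.

I will build one variant with two 80 nm layers and a fading boundary, and another with a starting state shaped by rewetting and drying. Each gets a single-coat control with identical thickness, surfaces and heating. For validation, I will request cross-sections from a few films made each way, matched in measured thickness and annealed together. Agreement would make a variant useful without proving its mechanism.

I will run the paired cases first and keep only models that give random cylinders for one coat and vertical cylinders for two.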